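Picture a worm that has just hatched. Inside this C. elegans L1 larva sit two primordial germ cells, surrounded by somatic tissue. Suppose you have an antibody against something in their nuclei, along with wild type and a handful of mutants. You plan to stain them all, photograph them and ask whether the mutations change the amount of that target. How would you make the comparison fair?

Most of you will say to treat everything identically. But the thing you need to match is how open the animals are, and equal minutes in pronase won't give you that. One strain is ready in seven minutes, another takes two to four times as long, and the odd one holds out beyond thirty. We don't know why, and they needn't be cuticle mutants. Stop everyone early, and excluded antibody masquerades as a phenotype. Stop everyone late, and your quickest strain may fall apart.

So you watch. Following two minutes of SDS-DTT and the washes, add the enzyme and work the suspension through a 25-gauge needle a few times a minute. Every few minutes, look at a microliter or two from each tube. You're waiting for more worm pieces and more single cells, which look like dust. The moment they increase, that tube gets L-15 with serum, while the others carry on.

Those times come from one laboratory's experience, so pilot your own strains. And if worms never open, don't interpret their missing signal.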